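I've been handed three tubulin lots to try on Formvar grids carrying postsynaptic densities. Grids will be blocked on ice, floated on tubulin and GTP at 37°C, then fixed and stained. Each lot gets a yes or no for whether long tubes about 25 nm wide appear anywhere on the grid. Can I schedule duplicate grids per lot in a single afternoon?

Mistaking aggregates for polymer is the obvious worry, but requiring long tubes of the right width excludes them. I do notice a support blocked at one temperature and used at another. Uncovered surface can collect material through many weak contacts, which misleads when that material is credited to a specific partner. Cold-blocked Formvar can hold microtubules at 37°C, so counting their contacts with densities would call for a second, warm serum block.

Here, though, I'm only asking whether microtubules form. One stuck to bare film has assembled just as surely as one attached to a density, so sticking can't turn a dead lot into a passing one. I'll keep the cold block, prepare the six grids together, and book the afternoon.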